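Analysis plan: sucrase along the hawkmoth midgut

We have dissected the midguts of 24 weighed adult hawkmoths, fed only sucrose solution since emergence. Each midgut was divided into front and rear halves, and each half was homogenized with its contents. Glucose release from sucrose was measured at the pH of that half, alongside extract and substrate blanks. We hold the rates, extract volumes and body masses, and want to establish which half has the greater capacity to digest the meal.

The meal is a dissolved sugar, which can diffuse to enzymes on the epithelial surface as well as meet those in the gut fluid. Sucrase on the wall therefore belongs in the total.

Wall and contents need separate assays when the food is a solid such as wood. The peritrophic membrane holds particles away from the midgut epithelium, so a homogenate can credit that region with enzymes the food probably never meets. These moths swallow no such particles, and we will analyze the whole homogenates as collected.

For each half, we will subtract the blanks and confirm that glucose release was linear with time. We will multiply µmol glucose per minute by extract volume over assayed volume, then divide by the moth's body mass. Because both halves come from one animal, we will calculate the front minus rear difference for each moth and report the mean with its 95% confidence interval.

The result will be described as sucrase capacity, since the amount actually digested also depends on how long the meal stays in each half.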